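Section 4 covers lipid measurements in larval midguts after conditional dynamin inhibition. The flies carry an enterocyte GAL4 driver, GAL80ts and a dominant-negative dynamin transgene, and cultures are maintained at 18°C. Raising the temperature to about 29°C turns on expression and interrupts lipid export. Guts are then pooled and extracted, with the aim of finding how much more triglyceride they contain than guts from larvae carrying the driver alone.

The customary day-long induction is meant to maximise expression, but here it overshoots the phenotype. Fat accumulates over 3 to 6 hours and falls sharply by 24, possibly as uptake also declines. Late extracts may show no gain, or a loss.

1. Image Nile red staining at 0, 3, 6, 9, 12 and 24 hours under your own conditions. The known timing is qualitative and comes from second instars.
2. Harvest at the first time that looks like lipophorin deficiency, or at 6 hours by default. This choice matters most, because waiting can cost you the signal.
3. Bring larvae nearly to the required stage before shifting, since little growth fits into so brief an induction.
4. Use prewarmed food and offset the start times, including those of controls, so every pool receives the same exposure.
5. Match the internal standard to triglyceride in spare guts, because images do not give amounts. Normalise to polar lipid.
6. Verify loading in stained siblings. If droplets are scarce, look earlier, as the peak may have passed.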